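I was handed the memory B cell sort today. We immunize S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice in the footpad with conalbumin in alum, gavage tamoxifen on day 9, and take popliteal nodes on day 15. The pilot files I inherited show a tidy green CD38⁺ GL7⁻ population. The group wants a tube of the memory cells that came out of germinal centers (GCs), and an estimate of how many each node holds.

What does green actually tell me? It says Cre was active, which also happens in activated B cells that turn directly into memory. My count could therefore be about double the real GC output. Postponing tamoxifen won't rescue it, since that direct route keeps running.

Could an extra stain do the job? Keeping only IgM⁻ IgD⁻ cells would cost me over half the GC-derived ones. Conalbumin bait might favor the very cells I want out. I need a record of how much each cell has divided, so here is my plan.

1. I'll cross in Vav-tTA and Col1a1-tetO-H2B-mCherry. Once doxycycline stops synthesis, every division halves the red signal. ZsGreen stays, because tdTomato would bleed into mCherry.
2. On day 6 I'll inject 2 mg doxycycline intraperitoneally and start six days of water containing 1 g/L doxycycline and 5% sucrose.
3. I can keep the day 9 gavage and day 15 harvest.
4. I'll stain B220, CD38, GL7, CD95, IgM, and IgD, with viability dye, CD4, CD8, NK1.1, and F4/80 in a near-infrared dump.
5. My gates will run from live, dump-negative singlets through B220⁺ and CD38⁺ GL7⁻ to ZsGreen⁺.
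6. For each mouse, follicular cells will define mCherry-high and CD38⁻ GL7⁺ CD95⁺ GC cells will define low, meaning four or more divisions. I'll collect and count low cells as GC-derived and high cells as GC-independent, ignoring isotype and bait.

Other labs have had mixed results, so I must check this here. Nearly all GC cells should be low, high memory should be almost entirely unswitched, and low memory should have more mutations, CD80, and PD-L2. I'll write "predominantly GC-derived" on the tube, since some cells divide extensively outside GCs.

If the breeding isn't approved, I'll sort green IgM⁻ IgD⁻ memory and report on switched cells only.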